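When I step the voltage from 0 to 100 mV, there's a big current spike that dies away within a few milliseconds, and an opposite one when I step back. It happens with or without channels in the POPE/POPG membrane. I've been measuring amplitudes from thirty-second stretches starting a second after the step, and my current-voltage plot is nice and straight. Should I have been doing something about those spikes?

No, your measurements are fine. Those spikes are capacitive transients, the current that charges and discharges the membrane whenever the voltage changes, which is why they appear without channels and reverse on the way back. They're over in milliseconds, so your stretches starting a second later are unaffected.

They would only need attention in two cases:

- If you want to study gating immediately after a step, use the amplifier's capacitance compensation and subtract averaged sweeps with no openings.
- If the amplifier saturates and recovers slowly enough to reach your analysis window, compensate the capacitance or lower the gain.

Otherwise, keep analysing exactly as you are.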